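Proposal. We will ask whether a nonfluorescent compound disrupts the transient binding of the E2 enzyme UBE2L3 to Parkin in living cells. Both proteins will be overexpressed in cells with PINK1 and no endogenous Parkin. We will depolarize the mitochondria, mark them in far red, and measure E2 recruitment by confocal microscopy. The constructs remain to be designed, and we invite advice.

Review. Compound fluorescence would be most people's concern, but this compound has none.

The binding will be seen only through attachments, and these can weaken or strengthen the contacts being measured. In sensors built from hinged proteins, for instance, fluorescent proteins inserted into moving loops can work less often than terminal fusions, probably because they disturb folding or closure. Here too the design may determine whether any signal exists, though the trouble is a contact too brief to see. Ordinary GFP-tagged E2 can remain diffuse despite being a true partner, leaving the compound nothing to reduce.

Use self-association deliberately. Inactive Parkin C431A lacks the ubiquitination feedback needed for efficient recruitment, but Ash or even dimeric GST restores accumulation, probably through multivalent docking on phospho-ubiquitin. Coexpress Ash-Parkin C431A with UBE2L3 fused to tetrameric Azami-Green, keeping the E2's catalytic cysteine. Before and after depolarization, divide each cell's mitochondrial green intensity by its total. Use Azami-Green alone and binding-defective UBE2L3 F63R as negative controls, and check that Parkin still reaches mitochondria in treated cells.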